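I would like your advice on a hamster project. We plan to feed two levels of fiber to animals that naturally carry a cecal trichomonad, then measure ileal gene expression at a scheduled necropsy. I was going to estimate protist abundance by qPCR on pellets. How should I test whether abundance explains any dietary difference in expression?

Pellet qPCR is the convenient choice, but it can make different burdens look alike. In C57BL/6J mice co-infected with Entamoeba muris, cecal Tritrichomonas falls while fecal copies do not, and ileal tuft transcripts follow the cecum. If hamsters share that mismatch, pellets could conceal a dietary effect on abundance.

Collect cecal contents, feces and ileum from each animal at the scheduled necropsy. Quantify protist copies in both contents and feces, compare them, and plot expression against each. Use cecal copies for your analysis unless the paired samples show that pellets track them closely.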